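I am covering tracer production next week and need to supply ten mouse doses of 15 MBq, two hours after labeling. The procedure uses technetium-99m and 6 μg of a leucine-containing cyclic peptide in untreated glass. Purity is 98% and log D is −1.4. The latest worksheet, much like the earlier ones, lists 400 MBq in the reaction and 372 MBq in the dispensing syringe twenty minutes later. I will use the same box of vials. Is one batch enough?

With so little peptide, I want to know whether the product actually leaves the vial. Hydrophobic residues can make ordinary glass retain over 80% of a microgram preparation, even when log D is well below zero. If purity were my only information, I would budget on less than a fifth and try silanized vials with modest carrier.

However, the worksheet already gives the withdrawn activity. The decay factor for twenty minutes is 0.962, so recovery is 372 / (400 × 0.962), or about 97%. Earlier batches agree, and I am using the same glass. This peptide is clearly not sticking to these vials to any extent that matters.

The ordinary calculation therefore holds. Starting activity × recovery × purity × two-hour decay is 400 × 0.97 × 0.98 × 0.79, or about 300 MBq. I need 150 MBq, which leaves ample room for needle and syringe residues.

I will make one batch exactly as written, with the same vial type and peptide mass, then run the normal quality control and assay each dose.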